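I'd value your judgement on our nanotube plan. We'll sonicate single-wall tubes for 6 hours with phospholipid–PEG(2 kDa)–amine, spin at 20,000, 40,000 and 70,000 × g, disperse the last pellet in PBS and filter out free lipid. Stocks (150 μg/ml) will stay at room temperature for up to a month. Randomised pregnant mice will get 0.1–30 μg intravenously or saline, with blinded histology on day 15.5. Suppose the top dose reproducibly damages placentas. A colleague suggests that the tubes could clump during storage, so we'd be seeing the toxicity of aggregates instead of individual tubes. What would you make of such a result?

Let's ask what the top-dose mice receive that controls don't. At 150 μg/ml, 30 μg means 200 μl of undiluted stock, so we match the saline volume. The difference between PBS and saline is negligible.

Could that stock be full of clumps? Bare tubes aggregate quickly in salt, but ours have lipid tails anchored to the wall and PEG holding neighbours apart. That coating generally keeps tubes dispersed for weeks or longer, even after free lipid is removed, and the first two spins discard the large bundles. Our final pellet may contain small bundles, but for storage to explain the damage, an appreciable fraction would have to form new, larger aggregates. That is unlikely at this concentration. We can check by comparing fresh and month-old stock for size and for absorbance lost after a gentle spin. Our lower doses wouldn't settle it, because tubes and aggregates would rise together.

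What else fails to cancel against saline? We also inject the amine-bearing coating, residual catalyst and any endotoxin. Free lipid has been filtered out, and the bound coating is part of the material being tested. Endotoxin deserves a check because placentas are sensitive to it and the stock sits at room temperature. However, overt damage would take very roughly tenths of a microgram to micrograms per mouse, which implies substantial contamination and is unlikely with sterile handling. An endotoxin assay with a spike-recovery control, a metals measurement and a coating-only group would cover these alternatives.

We would therefore take the result as real placental toxicity of this PEG–amine nanotube preparation at 30 μg, roughly 1 mg/kg, with storage aggregation an unlikely explanation. We would keep the plan, confirm the top dose with a fresh batch, and avoid extending the conclusion to strictly individual tubes or to other coatings.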